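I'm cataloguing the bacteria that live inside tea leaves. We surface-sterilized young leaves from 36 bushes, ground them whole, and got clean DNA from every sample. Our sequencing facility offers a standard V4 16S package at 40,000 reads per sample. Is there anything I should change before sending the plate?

Yes. Your extracts are mostly plant DNA, so chloroplast and mitochondrial genes could swamp V4 libraries. Use chloroplast-discriminating V5–V7 primers (799F/1193R) and gel-purify the bacterial band away from the longer mitochondrial product. Labs get mixed results, from almost no host reads to over 90%, so sequence a few extracts first and classify the reads.

If host reads remain high, add blocking oligos to the first PCR, matched to tea's rRNA genes from whichever organelles appear. Give each a 3′ C3 spacer to prevent extension. Confirm the gain by sequencing with and without blockers.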